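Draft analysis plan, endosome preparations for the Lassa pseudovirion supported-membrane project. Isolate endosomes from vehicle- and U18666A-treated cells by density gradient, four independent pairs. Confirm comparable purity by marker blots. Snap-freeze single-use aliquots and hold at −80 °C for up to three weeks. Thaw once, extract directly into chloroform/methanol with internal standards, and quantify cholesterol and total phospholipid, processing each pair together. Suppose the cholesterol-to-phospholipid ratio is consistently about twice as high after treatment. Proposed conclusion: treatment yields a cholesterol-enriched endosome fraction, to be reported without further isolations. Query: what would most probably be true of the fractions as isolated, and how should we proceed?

U18666A inhibits NPC1 and traps cholesterol in late endosomes and lysosomes, so a doubled ratio of cholesterol to phospholipid is the expected result. For the fractions as isolated to be unenriched, something between the gradient and the measurement would have to create that difference.

Freezing is the first candidate, because it can rupture vesicles, release their contents and rearrange membranes. That could matter in a fusion assay, but here the whole thawed aliquot goes directly into solvent. There is no pelleting or washing step in which lipid could be lost selectively, and broken membranes still contain the same lipids. Phospholipid hydrolysis or cholesterol oxidation should be slight after three weeks at −80 °C and a single thaw, far too little to produce a consistent twofold difference. Internal standards and paired processing also make extraction bias or assay drift unlikely.

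A second possibility is that lipid loading changes endosome buoyancy, so that the gradient collects a somewhat different population after treatment. Contamination by cholesterol-rich plasma membrane would be the most troublesome version, but comparable marker purity weighs against it. A subtler shift among endosome subtypes would still leave the statement true, because the claim concerns the recovered fraction. Likewise, the measurement cannot distinguish the limiting membrane from internal vesicles, but the conclusion does not assign the cholesterol to either. Treatment may also raise endosomal phospholipid, which would tend to make the ratio understate cholesterol accumulation.

None of these alternatives explains the result as well as real enrichment. The fractions very probably had about twice as much cholesterol per phospholipid when they were isolated, and four consistent independent pairs are adequate support for an effect of that size. The work should proceed as planned, with the paired ratios and their spread reported and no further isolations.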